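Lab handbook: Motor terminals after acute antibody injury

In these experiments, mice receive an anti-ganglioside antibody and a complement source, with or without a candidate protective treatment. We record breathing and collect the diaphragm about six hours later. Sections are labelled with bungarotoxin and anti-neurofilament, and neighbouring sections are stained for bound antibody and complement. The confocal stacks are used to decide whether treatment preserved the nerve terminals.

The usual approach is to measure neurofilament signal over endplates or count positive endplates, which assumes that injury removes the stain. Six hours after anti-GM1 and complement, however, neurofilament can be broken into pieces that stay in place and still stain. Damaged terminals then count as preserved, and a real treatment effect can vanish. Score continuity instead.

1. Compare pilot injured and uninjured tissue at your time point. This shows whether neurofilament fragments or clears. If it clears, signal measurement is adequate.
2. Save reference images and fix the criteria before comparing treatments, so that the results cannot shape the rules.
3. Choose at least 100 endplates per mouse on bungarotoxin alone, so that nerve appearance cannot bias selection.
4. Classify terminals by eye, blind to treatment because this takes judgement. Normal means continuous, well-defined branches. Fragmented means disconnected pieces or puncta, however bright. Absent means nothing above background.
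5. Follow apparent breaks through the stack, since projections can hide gaps and sectioning can create them. Uninjured tissue shows how much irregularity to allow.
6. Calculate the primary outcome for each mouse as percentage normal = 100 × normal / (normal + fragmented + absent). **Never pool fragmented with normal terminals**, because that restores the original error.
7. Compare groups with mice as replicates, since each mouse was treated as a whole. Report all three categories, with intensity and coverage secondary.
8. Test the criteria by checking that uninjured tissue scores overwhelmingly normal and that a second blinded scorer agrees.
9. Confirm similar antibody deposition, because unequal binding can mimic protection. Compare scores with C3c, membrane attack complex and breathing to see whether they track the injury.

This guidance rests on limited evidence, so repeat the pilot whenever antibody, strain, dose or timing changes. Fragmentation shows cytoskeletal injury but does not establish permanent denervation.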